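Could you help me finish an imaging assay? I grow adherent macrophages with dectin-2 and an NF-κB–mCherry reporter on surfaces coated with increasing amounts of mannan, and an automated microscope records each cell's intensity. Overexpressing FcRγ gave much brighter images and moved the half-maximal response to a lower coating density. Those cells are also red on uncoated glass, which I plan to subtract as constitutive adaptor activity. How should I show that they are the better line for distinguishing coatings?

Hold off on that subtraction. Cells on bare glass still touch glycans on themselves and their neighbors, and dectin-2 binds mammalian high-mannose structures. Your extra FcRγ has probably amplified that weak recognition. This idea has been examined in very few settings, so I would check it as follows.

1. Image parental, receptor-only, adaptor-only and double-expressing cells on uncoated glass. If the parental cells are just as red, drop my explanation. If only the double expressers are, you have shown receptor dependence, but not yet binding.

2. Do the most important experiment next. Grow the double expressers in normal medium, with 25 mM mannose, or with 25 mM galactose. Mannose fills the binding site without clustering receptors, and galactose is the nonbinding control. Allow about 48 hours, then image after a 16-hour mock stimulation with the sugars still present. A brief treatment would leave old mCherry in place and look falsely negative.

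3. Verify that mannose leaves an unrelated response, such as dectin-1 signaling, intact. If it does, and only mannose dims the baseline, report likely self-recognition. Serum glycans could contribute, and leftover fluorescence does not prove spontaneous signaling.

4. Test discrimination directly, because a brighter line with a lower EC50 can transmit less information. Subtracting a constant does nothing to the overlap between distributions. Segment about 100,000 cells per line across nine or ten coating densities, from none to saturating.

5. Bin the intensities and calculate H(density) + H(intensity) − H(density, intensity), where H = −Σp log₂p. Its maximum over density probabilities is the channel capacity.

6. Remove sampling bias by repeating this at several sample sizes N and extrapolating against 1/N to zero. Pick a bin count on the plateau, where randomized data score near zero.

7. Compare signal power, the variance of the mean intensities across densities, with noise power, the average variance within a density.

If FcRγ mainly added noise and capacity fell, use your dimmer line.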